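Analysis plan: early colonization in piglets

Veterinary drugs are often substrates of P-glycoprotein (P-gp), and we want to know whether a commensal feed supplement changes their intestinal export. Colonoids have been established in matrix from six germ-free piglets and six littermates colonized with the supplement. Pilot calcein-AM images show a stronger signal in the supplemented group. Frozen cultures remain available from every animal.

The pilot will be reported only as a brightness difference that cannot separate hydrolysis from efflux. Colonization can strongly induce carboxylesterases together with P-gp, so extra signal is compatible with extra pumping. Moreover, apical-in colonoids export into their own cavity. We will infer no direction of change.

Normalizing to an inhibitor would not settle the matter. In a simple model, the inhibited-to-vehicle ratio is 1 + p/(h + d), where p is pumping, h is hydrolysis and d is passive escape. Faster hydrolysis lowers this ratio just as weaker pumping does.

The primary endpoint will be tariquidar-sensitive rhodamine 123 efflux across insert monolayers with confirmed polarity and tight barriers. For each direction, permeability will equal the linear transport rate divided by membrane area and initial donor concentration. We will calculate secretory over absorptive permeability, with and without inhibitor, treating each piglet as one replicate.

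The esterase concern rests on limited mouse evidence. We will test its relevance to pigs by measuring esterase expression and protein-normalized calcein-AM hydrolysis in our cultures.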